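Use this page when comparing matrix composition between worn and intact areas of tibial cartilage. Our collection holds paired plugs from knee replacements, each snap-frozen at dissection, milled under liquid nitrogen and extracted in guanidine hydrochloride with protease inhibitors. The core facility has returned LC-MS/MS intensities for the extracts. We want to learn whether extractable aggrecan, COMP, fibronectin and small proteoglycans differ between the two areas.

Cartilage proteomes can drift when living chondrocytes spend hours being digested out of their matrix. That is why isolation for cellular proteomics begins with light fixation. These plugs went from frozen tissue straight into denaturant, so no cells had that opportunity. Crosslinking could also make matrix harder to extract. Continue with the ordinary workflow.

1. Confirm each plug's donor and site, because the comparison depends on correct pairing.
2. Review identification counts and blood contamination, since poor runs or bloody samples can mimic regional differences.
3. Take log2 intensities and normalize for loading, so unequal injections do not appear as biology.
4. Run paired tests of worn against intact cartilage, which removes baseline differences between donors.
5. Require a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05, to limit small effects and false discoveries.
6. Report relative abundance in the extractable fraction, because guanidine leaves most crosslinked collagen behind.

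Interpret the resulting differences as properties of the sampled tissue, and keep collecting new plugs the same way.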